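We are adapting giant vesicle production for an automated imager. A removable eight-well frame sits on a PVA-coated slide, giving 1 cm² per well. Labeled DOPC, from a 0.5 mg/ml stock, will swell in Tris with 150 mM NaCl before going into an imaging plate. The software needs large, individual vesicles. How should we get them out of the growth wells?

The customary move is to tap the slide, but in saline the vesicles grow as crowded, attached hemispheres, and tapping sheds them in clusters. Sonication shrinks and damages them.

Instead, spread only 2.6 µl of your stock per well, about 1.3 µg/cm², so they grow apart. After swelling, gently pipette buffer up and down just above each film, without knocking the frame, and transfer with a cut tip. This loading has only qualitative support, so inspect the imaging plate and use less lipid if you see bunches of touching rings.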